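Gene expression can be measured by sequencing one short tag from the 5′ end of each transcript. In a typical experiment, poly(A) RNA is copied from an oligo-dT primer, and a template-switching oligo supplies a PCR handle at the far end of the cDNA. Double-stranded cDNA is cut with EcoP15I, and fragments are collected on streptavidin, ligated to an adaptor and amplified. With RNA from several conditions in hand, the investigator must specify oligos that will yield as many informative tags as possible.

Both oligos should carry 5′ biotin-TEG, as should both primers in the brief PCR that makes the cDNA double-stranded.

Labeling only the switching oligo seems logical, because only its end of the cDNA is wanted. However, unmodified oligo-dT can give rise to byproducts containing its own sequence, and the modification suppresses them. One untested explanation is that reverse transcriptase copies the primer to its free 5′ end and then switches templates. The product would have both biotin and the handle, allowing it to pass for a tag. A bulky end group would obstruct that switch.

The second biotin does bring poly(A)-end fragments onto the beads. A contaminant matters, though, only if it also survives PCR and size selection. These fragments lack the switching oligo's handle and should not amplify exponentially. This reasoning fails if the oligos share a handle or if capture alone selects the 5′ ends.

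The evidence is thin, and the size of the benefit is unknown. Check a pilot library by measuring the fraction of unfiltered reads that contain the primer's sequence in either orientation.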